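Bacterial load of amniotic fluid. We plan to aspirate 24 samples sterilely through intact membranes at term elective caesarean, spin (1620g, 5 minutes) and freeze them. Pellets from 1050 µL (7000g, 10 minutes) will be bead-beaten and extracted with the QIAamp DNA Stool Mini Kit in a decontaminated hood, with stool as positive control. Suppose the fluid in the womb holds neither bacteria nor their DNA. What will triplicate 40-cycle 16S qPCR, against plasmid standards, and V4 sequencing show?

Both assays will probably still detect bacterial DNA. Expect late qPCR amplification, roughly beyond cycle 30, and reads from typical reagent and skin genera such as Ralstonia, Pseudomonas and Cutibacterium. Extraction kits and PCR reagents carry traces of bacterial DNA that a decontaminated hood cannot remove. Stool swamps this background, but in sterile fluid it is the only bacterial template, and 40 cycles can detect a few copies. Plasmid standards will convert it into an apparent load, and triplicates will reproduce it. Nothing in the plan would identify its source, so carry several buffer blanks through every step with the same kit lots, and add no-template controls. The fluid should match the extraction blanks.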